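Dear colleague,

Anyone selecting antibody-like proteins on brain vessel cells would naturally assume that the clones which stick recognize cells. Many recognize the matrix deposited around them. Repeating the selection doesn't expose this, since matrix is present every time. One has to deplete on the cells' own matrix and compare recovery on each.

Whenever a target and its surroundings are collected together, the target gets credit for both, and does so reproducibly. That brings me to your proposal.

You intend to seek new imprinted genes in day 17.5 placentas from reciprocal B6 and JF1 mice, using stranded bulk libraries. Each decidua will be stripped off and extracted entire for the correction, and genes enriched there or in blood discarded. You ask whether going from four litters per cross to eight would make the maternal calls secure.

Your equivalent of the matrix is the fringe of maternal cells that trophoblast has grown against. It will accompany the eighth litter as faithfully as the first, supplying maternal alleles whichever strain is the dam. More animals could simply make a false call more significant.

The antibody workers subtract the very material that troubles them, whereas you would subtract average decidua. The fringe is probably so diluted there that its specialized genes look ordinary and remain undercorrected, even with the genome as a whole back at 50:50. A strong reciprocal bias that passes your filters could still be entirely the mother's contribution.

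I would keep four litters for the screen and spend the difference on its novel maternal hits. Find where they are expressed by in situ hybridization, then count alleles in trophoblast cells whose fetal genotype you have verified. Call them imprinted only if the bias holds in those cells.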